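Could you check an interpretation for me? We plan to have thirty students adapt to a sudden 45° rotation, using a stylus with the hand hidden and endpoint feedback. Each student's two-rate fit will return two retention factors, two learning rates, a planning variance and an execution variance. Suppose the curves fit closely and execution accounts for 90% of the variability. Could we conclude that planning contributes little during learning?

Not yet. Your percentage rests on a relationship you haven't measured, namely that the noise is the same size at every stage. When such a premise is wrong, the quantity calculated from it inherits the error. Fly geneticists meet this if they assume that two copies of a reporter gene double eye pigment. At some sites the increase is much greater, for unknown reasons, and the silencing they hoped to measure is concealed.

Steady noise is your version of the doubling, and planning is what may be concealed. The fast process seems to become noisier in step with the compensation it carries. Fits that forbid this overstate execution variance and may recover only a quarter of the average fast planning variance, while matching the curves well.

Let fast planning variance equal a constant plus κ² times the squared fast state. Test that against constant noise and against error-dependent execution noise. AIC differences tend to be modest, so take residuals from each noise-free trajectory and compare their lag-one autocovariance, in moving windows of about 21 trials, with each model's simulations. Planning deviations persist and push it up, while execution errors provoke opposite corrections and pull it down. If state scaling wins, report κ and trial-averaged fast planning variance in place of a single percentage.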